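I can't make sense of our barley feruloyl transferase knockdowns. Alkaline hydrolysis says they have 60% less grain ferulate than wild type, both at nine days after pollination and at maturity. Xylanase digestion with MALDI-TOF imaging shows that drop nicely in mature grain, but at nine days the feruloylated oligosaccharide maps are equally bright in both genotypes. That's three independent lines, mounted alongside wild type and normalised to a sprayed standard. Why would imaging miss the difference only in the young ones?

The nine-day peaks probably aren't mostly feruloylated. Young wheat arabinoxylan is heavily acetylated, and barley may be similar. Routine TOF can't separate the M+2 isotopes of acetylated oligomers from weak feruloylated peaks, so both genotypes would look equally bright.

Check for 42 Da ladders and strong peaks 2 Da below your targets, such as 875 beside 877. If present, reimage both genotypes with xylanase plus an acetylxylan esterase that spares ferulate, confirming that the ladders disappear.

Glucuronic acid can also mimic ferulate (176.032 versus 176.047 Da). Treat nine-day digests with 0.1 M NaOH for two hours at room temperature, desalt and compare with untreated aliquots, using mature wild type as a positive control. Feruloylated and acetylated peaks will vanish, while glucuronylated ones survive.

Otherwise, the missing ferulate may belong to walls that xylanase barely digests, such as the hull, so hydrolyse digest and residue separately. LC-MS with UV detection at 325 nm is your fallback for comparing genotypes. Meanwhile, trust the hydrolysis result.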